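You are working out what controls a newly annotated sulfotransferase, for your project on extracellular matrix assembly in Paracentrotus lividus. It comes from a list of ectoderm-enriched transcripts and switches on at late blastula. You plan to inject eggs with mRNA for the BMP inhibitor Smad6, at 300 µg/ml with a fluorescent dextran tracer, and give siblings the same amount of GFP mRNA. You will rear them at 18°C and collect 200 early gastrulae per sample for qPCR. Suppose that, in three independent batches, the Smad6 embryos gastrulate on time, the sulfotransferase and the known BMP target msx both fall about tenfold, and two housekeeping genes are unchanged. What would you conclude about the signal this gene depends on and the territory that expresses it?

Begin with what the controls buy you. GFP siblings account for injection and RNA load, steady housekeeping genes argue against general collapse, and timely gastrulation makes it unlikely that a late blastula gene is low merely through delay. A tenfold fall in three batches is also well beyond ordinary qPCR noise. Patchy delivery would tend to weaken the effect, so it does not explain it either.

The fall in msx tells us that BMP signalling was lost. In this embryo, BMP2/4 is made in the ventral ectoderm but acts on the dorsal side, where msx is expressed. It is tempting to put the sulfotransferase there too, and its timing and ectodermal enrichment would fit.

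Before doing so, ask how Smad6 could have lowered msx. It prefers the BMP branch of the pathway, but an overexpressed inhibitory Smad may also interfere with the related receptors used by Nodal. Nodal specifies ventral ectoderm and switches on bmp2/4 itself. If your dose blocks Nodal, both ventral and dorsal genes will fall, including msx. A ventral sulfotransferase needing Nodal and no BMP at all would then give exactly your result.

Does anything you measured separate these cases? Embryos lacking Nodal still gastrulate, and their housekeeping genes should be normal. Onset at late blastula suits genes downstream of either signal, and your ectoderm list includes both sides. I cannot say that Smad6 does block Nodal at 300 µg/ml, but this risk matters because it would put the gene on the opposite side of the embryo.

I would conclude, with good confidence, that the gene depends directly or indirectly on the Nodal to BMP patterning cascade, and I would not yet call it a dorsal BMP target. Measure the ventral Nodal target goosecoid in the same cDNA, since its preservation would support BMP dependence, while its loss would leave the signal unresolved. Then locate the transcript by in situ hybridisation in normal gastrulae alongside a ventral marker, because these whole embryo measurements do not establish its territory.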